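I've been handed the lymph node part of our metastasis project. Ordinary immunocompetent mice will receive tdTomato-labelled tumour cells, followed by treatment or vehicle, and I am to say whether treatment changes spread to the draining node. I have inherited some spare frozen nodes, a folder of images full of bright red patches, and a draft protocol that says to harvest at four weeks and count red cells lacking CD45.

Before counting, I need to ask what else could be red. Protein drains from a tumour even when cells stay put, and tdTomato is foreign to these mice. Follicular dendritic cells (FDCs) retain it, probably bound to antibody. Would the draft rule remove them? No, because they're stromal and lack CD45. With their big nuclei and continuous networks, they would even resemble deposits. If both arms carry that signal, I could miss a real treatment effect, and tumour-naive controls would give me no warning.

So my priority is to stain for CD21/35 to show the FDCs and IgD to show the follicles, with DAPI and the reporter's own fluorescence. Any web of red following bright CD21/35 gets excluded. I'll also need CD169 and LYVE-1 on the next section, to recognise lymphatics and discount granules inside sinus macrophages.

The four-week harvest has to change too, since a treatment that merely slows growth could seem to block spread. I'll collect at one tumour size and write down weights and days from implantation. Each node will be fixed and cryosectioned at no fewer than three separated levels, or all the way through if we need small deposits.

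What will I accept as tumour? It must be an intact cell with a nucleus, red throughout its cytoplasm, and free of those markers. Anything close to a follicle gets a confocal z-stack. Podoplanin is tempting for removing stroma, but tumour cells can acquire it, so I'll leave it out.

Someone else will code the slides, and I'll fix the cutoff for a positive mouse now. Percentage burden will be 100 × summed confirmed tumour area / summed node area. I'll take a second look at follicle-only positives, and I won't be swayed by big nodes or germinal centres.

The evidence for all this is narrow, just one mammary model, so I'll tally FDC-associated area separately to learn how much it matters here. I'll also ask for nodes draining a poorly metastatic labelled tumour to train my eye.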